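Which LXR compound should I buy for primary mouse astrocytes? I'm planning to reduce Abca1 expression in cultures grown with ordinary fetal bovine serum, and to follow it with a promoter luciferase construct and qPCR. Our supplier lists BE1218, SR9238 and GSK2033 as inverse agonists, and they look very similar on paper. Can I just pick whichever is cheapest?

Don't choose on price yet, because they aren't interchangeable. In the human astrocytoma line CCF-STTG1, with charcoal-stripped serum, BE1218 partly switches an ABCA1 reporter on, while SR9238 and GSK2033 turn it down. That makes the latter two sensible first candidates, but the pattern is unproven in primary astrocytes and in ordinary serum. GSK2033 even reportedly raises lipogenic gene expression in mice with steatohepatitis.

Get small amounts and start by titrating each in your own cultures and medium, with vehicle and T0901317 controls. Convert luminescence to 100 × (compound − vehicle)/(T0901317 maximum − vehicle). You want a curve that goes negative. One that levels off between zero and 100 belongs to a partial agonist, whatever the vial says. A lack of SRC1 recruitment to LXRβ would support your choice, but can't replace the cell result.

Then give triplicate wells 24 hours with vehicle, T0901317 or each candidate at its working concentration, and measure Abca1 mRNA and viability. As long as T0901317 induces the gene, buy the cheapest compound that takes the mRNA below vehicle and leaves the cells healthy.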